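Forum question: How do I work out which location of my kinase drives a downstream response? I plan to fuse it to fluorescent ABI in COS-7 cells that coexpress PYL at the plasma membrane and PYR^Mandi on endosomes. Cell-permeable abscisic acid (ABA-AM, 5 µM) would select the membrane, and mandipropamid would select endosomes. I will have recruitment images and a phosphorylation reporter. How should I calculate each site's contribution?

Best answer: Most people would subtract vehicle and credit each ligand's response to one site. However, 5 µM ABA-AM weakly activates PYR^Mandi too, so your membrane value could include endosomal signaling.

Begin with 200 nM ABA-AM, a workable dose rather than a fixed threshold. Image each receptor separately with vehicle and each ligand at your working dose and duration. If the wrong ligand recruits ABI, first try lowering it while preserving enough intended recruitment. Confirm selectivity with both receptors and your reporter. Subtract vehicle and compare sites only once any leak is tolerable.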